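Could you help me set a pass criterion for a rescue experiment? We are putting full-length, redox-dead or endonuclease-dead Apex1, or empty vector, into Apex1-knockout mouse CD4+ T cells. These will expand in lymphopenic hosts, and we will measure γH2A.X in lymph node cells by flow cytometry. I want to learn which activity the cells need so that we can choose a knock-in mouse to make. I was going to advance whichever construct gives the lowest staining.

The usual approach scores falling γH2A.X as rescue, but here it could make empty vector your winner. Healthy proliferating T cells stain strongly. Apex1 loss tends to lower that signal while damage builds, plausibly because abasic sites go uncut and vigorously cycling cells become scarce. Define rescue as restored division with lesion clearance, and expect staining to rise with it.

1. Write down the predictions. Apex1 creates breaks during repair, and cells without it cycle poorly. Empty-vector cells should show less γH2A.X, fewer divisions, more abasic sites and more apoptosis than wild-type cells.
2. Stain naive and two-day-activated wild-type cells. Expect activation to increase intensity severalfold, which shows how bright healthy cells are.
3. Mix each transduced population equally with congenically marked, vector-treated wild-type cells, label with a division dye, and co-transfer. Between days five and nine, divide test intensity by wild-type intensity within each host. Empty vector should fall below one, and rescue should move the ratio toward one.
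4. Recalculate within matched division and DNA-content gates. A gap that vanishes points to reduced cycling, while one that remains makes reduced repair signaling more plausible.
5. From additional hosts on day four or five, sort by genotype and division number and measure abasic sites with an aldehyde-reactive probe. Look especially beyond two divisions, where the excess should be greatest.
6. Around day five, stain for cleaved caspase-3 and with annexin V. A dim population with abundant lesions and apoptosis has failed.
7. Compare constructs. Full-length and redox-dead Apex1 should restore proliferation and clear lesions, while endonuclease-dead Apex1 should do neither.

The staining evidence is limited, other labs' results are mixed, and the contributions of lost incision, reduced cycling and selective death remain unseparated. Confirm the direction with empty-vector and wild-type cells before committing to a mouse.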